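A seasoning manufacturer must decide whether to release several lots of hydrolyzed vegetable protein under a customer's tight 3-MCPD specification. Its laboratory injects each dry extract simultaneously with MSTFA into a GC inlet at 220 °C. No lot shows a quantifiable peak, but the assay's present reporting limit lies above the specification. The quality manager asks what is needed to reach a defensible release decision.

Area is proportional to concentration × fraction reacted × fraction transferred. At constant noise, the reporting limit therefore varies inversely with those fractions' product. Reaction needs MSTFA, which boils near 130 °C and probably exits hot liners prematurely, while transfer needs warmth. The compromise lies around 100 °C, yielding roughly a third for 3-MCPD. Ramping from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, can give about half. Laboratories disagree, so scan temperatures yourself using absolute areas. Then recalibrate with labeled 3-MCPD, verify matrix spikes below the specification, and remeasure the lots.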